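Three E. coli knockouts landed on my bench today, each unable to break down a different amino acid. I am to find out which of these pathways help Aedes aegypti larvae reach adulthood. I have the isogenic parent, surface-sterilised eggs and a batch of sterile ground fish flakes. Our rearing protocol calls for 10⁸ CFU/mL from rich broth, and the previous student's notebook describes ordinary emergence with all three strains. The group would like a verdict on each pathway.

What did those bacteria actually have to do? At 10⁸ CFU/mL, most of the work may already have been done in the broth. The larvae can probably live off nutrients carried in with the cells, so ordinary emergence says little about the missing pathways. Repeating it more precisely would preserve the same compensation. I need the population to grow on the flakes.

My main change is therefore to give all four strains at about 10³ CFU/mL, alongside 10⁸ in the same experiment. I will wash the cells, plate the inocula to verify them, keep food equal and leave some wells uninoculated. The parent has to support development reliably at the low dose. If it cannot, I will step upwards to the lowest dose at which it does.

Each sterile first instar gets its own well. I will start with five independent replicates and check daily for 14 days, keeping adults, stalled larvae and deaths separate.

I also need extra wells for viable counts, from the water over time and from fourth instars, especially at the low dose. Without those, I could mistake a strain that grows or colonises badly for one that fails to provide something.

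For analysis, I will use the binomial mixed model `adult ~ strain * dose + (1 | replicate)`, comparing each knockout with the parent within each dose and correcting for multiple comparisons. Fewer adults with normal counts would suggest a metabolic contribution, and recovery at 10⁸ would indicate masking. Fewer adults with low counts would remain ambiguous. Any hit gets complemented.

I will write "dispensable" only where the low-dose confidence interval rules out a meaningful loss, with dose and diet attached. Masking has support for fatty acid degradation, but for amino acid breakdown it is only plausible. Running both doses will let me check.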